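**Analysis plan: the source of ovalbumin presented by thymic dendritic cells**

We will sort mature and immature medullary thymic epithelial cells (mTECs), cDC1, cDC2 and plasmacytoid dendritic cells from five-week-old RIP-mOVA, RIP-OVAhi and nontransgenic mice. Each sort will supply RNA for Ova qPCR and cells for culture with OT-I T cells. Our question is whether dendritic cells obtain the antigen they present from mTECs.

Sense Ova RNA will be measured separately from antisense RNA in every RIP-mOVA population. Reverse transcriptions will receive the reverse primer (sense), the forward primer (antisense) or no primer (background), with tagged primers substituted if self-priming is substantial. Standard curves will give copies above background, S and A, reported as S and S/(S+A).

Ordinary qPCR is insufficient because either strand yields its product. We expect it to detect Ova in multiple RIP-mOVA subsets, including dendritic cells, but only in mature mTECs from RIP-OVAhi. No subset, particularly plasmacytoid cells, will be presumed negative from the promoter or from tolerance in chimeras. Carryover will be judged by comparing Ova with Epcam, each as 2^(−ΔΔCt) relative to mature mTECs.

Because the antisense explanation is unconfirmed, we will validate strand specificity and check sense RNA by in situ hybridization with lineage markers.

We will conclude transfer only for subsets that lack sense transcript yet stimulate OT-I cells without added peptide. Sense-positive or unresolved subsets will be classed as indeterminate. RIP-OVAhi, once verified, provides the cleaner test, though for secreted antigen.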